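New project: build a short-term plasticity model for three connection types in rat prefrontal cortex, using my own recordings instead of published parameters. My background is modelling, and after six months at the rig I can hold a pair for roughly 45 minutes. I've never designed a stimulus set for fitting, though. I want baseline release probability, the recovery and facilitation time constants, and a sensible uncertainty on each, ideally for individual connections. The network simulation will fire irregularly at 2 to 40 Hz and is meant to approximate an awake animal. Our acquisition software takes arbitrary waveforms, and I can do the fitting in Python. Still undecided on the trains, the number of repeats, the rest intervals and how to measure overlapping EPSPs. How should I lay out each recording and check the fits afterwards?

Use mostly irregular trains spanning your simulation's rates, and fit a stochastic Tsodyks-Markram model to single sweeps. Record at 34–36 °C in about 1.2 mM calcium and 1 mM magnesium, since the usual 2 mM calcium exaggerates release relative to an awake animal.

1. Note each cell's break-in time, allow five minutes for settling, then plan 30 minutes of acquisition. Evoke spikes with 2 ms pulses of 1–2 nA, and verify every spike.
2. Build a three-minute block containing five irregular trains, one regular train and one validation train, with 15–20 seconds of rest after each. Run it ten times in shuffled order, so that losing a pair early still leaves balanced data.
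3. Give irregular and validation trains about 25 spikes, with intervals drawn log-uniformly from 25 to 500 ms. Include 10 ms intervals if your simulated cells burst. For the regular train, use eight spikes at 40 Hz and one recovery probe, rotating through 0.1, 0.3, 1 and 3 seconds.
4. Finish with a few 30-second irregular trains to expose slow depression or augmentation. Track first-response amplitude and access resistance throughout.
5. Measure overlapping EPSPs by linear regression on shifted templates, made from that connection's isolated responses. Inspect the residuals, and switch to voltage clamp if summation is nonlinear.
6. Before pooling blocks, compare early and late amplitudes, failures and paired-pulse ratios. Presynaptic dialysis can raise release probability over 20–30 minutes, as at somatosensory layer 5A inputs to fast-spiking cells. Some connections stay stable, so check each of your types. If one drifts, let release probability vary with time since presynaptic break-in, report early and late values, and simulate with the early ones, which are probably closer to the intact synapse.
7. Fit release probability, both time constants, site number and quantal size by MCMC, using a likelihood that accounts for depletion between spikes. A simpler alternative is to fit mean responses with one amplitude scale and bootstrap whole sweeps.
8. Predict the withheld validation train and compare the error with trial-to-trial variability. Check parameter correlations and try a depression-only model, since facilitation is often unidentifiable at depressing connections. If individual fits remain broad, pool hierarchically within connection type.

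Before recording, run synthetic connections with your rig's noise through the entire pipeline. If the 95% intervals are too wide or miss the truth too often, revise the design then.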